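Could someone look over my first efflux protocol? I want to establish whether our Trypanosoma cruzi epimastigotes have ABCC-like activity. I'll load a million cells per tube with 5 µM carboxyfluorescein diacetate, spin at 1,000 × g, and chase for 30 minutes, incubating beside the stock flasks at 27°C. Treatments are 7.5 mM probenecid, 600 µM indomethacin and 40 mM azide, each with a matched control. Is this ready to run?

Best answer. Nearly, but you are staking a yes-or-no question on one temperature, chosen because the cells live there. An activity can be present under comfortable culture conditions and still do too little during a short assay for its loss to be noticed. Using several inhibitors doesn't protect you, because all of them depend on the untreated sample changing appreciably.

Your three treatments could thus agree for the wrong reason. At 27°C, each is likely to put fewer than one cell in five into the retaining gate, and you might report little or no ABCC-like activity in parasites that have it.

For detecting carboxyfluorescein transport, 37°C works better than the growth temperature. Expect something like a third to a half of the cells to shift, though your strain may differ from the one this is based on. The probable explanation is that warmth speeds export from the controls, and it may affect loading as well.

Make two racks, loading and chasing one at 37°C and the other at 27°C, with the chase medium prewarmed. Your doses are sensible starting points. Keep probenecid and indomethacin present through both steps in RPMI. Give azide as a 60-minute pretreatment in glucose-free PBS, and leave those cells and their controls in PBS throughout. Check viability for every warm treatment, and gate each rack on its own controls. Use the 37°C rack to decide whether transport is detectable, and the 27°C rack to describe it at insect temperature.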